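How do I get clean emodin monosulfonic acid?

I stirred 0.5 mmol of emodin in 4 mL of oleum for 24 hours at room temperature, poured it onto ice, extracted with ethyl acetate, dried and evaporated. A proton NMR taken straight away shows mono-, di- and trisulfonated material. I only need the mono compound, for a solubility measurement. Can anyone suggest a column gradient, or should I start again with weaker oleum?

Best answer: You probably need neither, because that mixture is still reacting. Sulfonation is reversible, and away from excess sulfur trioxide the extra groups come off, presumably by acid-catalyzed hydrolysis. You might expect only the most labile group to leave, stranding you with a disulfonic acid. With emodin, however, the di- and trisulfonated products both disappear, leaving essentially one monosulfonic acid. A column now would remove material that is about to become your product.

Stir the entire crude in acetonitrile/hexane at room temperature for about three hours. Don't neutralize or rigorously dry it first, since leftover acid and water may drive the change. Their roles haven't been tested separately, so follow your own batch by NMR at one and three hours. Sample both layers and any solid, or partitioning could fool you. Use an internal standard to confirm that the product grows, and watch for free emodin, which means you have gone too far.

Once the polysulfonated signals are gone, run silica with 10:1 ethyl acetate/ethanol. Look for three aromatic protons and [M−H]⁻ at m/z 349.00, and assign the position by two-dimensional NMR.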